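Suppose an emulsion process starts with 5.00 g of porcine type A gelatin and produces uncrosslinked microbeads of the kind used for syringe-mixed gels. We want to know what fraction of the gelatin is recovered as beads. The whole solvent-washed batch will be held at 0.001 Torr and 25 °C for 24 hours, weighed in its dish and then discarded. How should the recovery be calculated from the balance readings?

Most people would dry the beads under vacuum, subtract the mass of the dish and divide by the starting mass. Whether that is sound follows from what contributes to the reading.

High-vacuum drying causes trouble when such beads are mixed with water and tested immediately. They wet several times more slowly and therefore gel late, which is why that work calls for air drying or an hour of soaking. This batch goes from the balance to the bin without being rehydrated, so wetting speed cannot enter the result.

1. Weigh the empty dish and call its mass D. With the beads in it, the balance reads M = D + B + V, where B is the dry bead mass and V is the remaining water and solvent.
2. Dry under vacuum as planned. This drives V toward zero while leaving B unchanged, because gelatin does not evaporate. Air drying would leave more moisture to be counted as product.
3. Weigh promptly, since dry gelatin picks up moisture from the room. Return the dish to the vacuum and reweigh until the mass is steady.
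4. Take B = M − D. This is the assumed step, as it treats V as negligible at constant mass and takes the washes to have removed the oil and any surfactant.
5. Put the starting material on the same basis. Dry a separate weighed portion of the original gelatin in the same way, and let f be its final mass divided by its initial mass. The dry input is then 5.00 g × f.
6. Divide output by input, which gives percentage recovery = 100 × (M − D) / (5.00 g × f).

Every term is a mass or a ratio of masses, and none depends on how quickly liquid water enters the powder. Keep the vacuum drying and report the recovery from this formula.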